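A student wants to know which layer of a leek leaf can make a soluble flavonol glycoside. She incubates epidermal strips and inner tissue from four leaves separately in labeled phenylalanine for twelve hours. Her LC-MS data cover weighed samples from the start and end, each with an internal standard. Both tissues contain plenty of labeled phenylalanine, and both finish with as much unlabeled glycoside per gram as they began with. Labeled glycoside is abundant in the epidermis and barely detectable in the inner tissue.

The labeled product found in a tissue is what it made or received, minus what it lost. The following questions apply that balance to the leek samples.

**1. When would separate incubations give a misleading answer?**

They mislead when a tissue cannot hold its product after dissection. Lupin epidermis, for example, loses nearly all its alkaloids within hours in medium and can seem inactive despite being a major producer. In such a case, one feeds the whole detached leaf and peels only at harvest. Because the product can then travel, a time course, precursor measurements and independent localization are needed to identify its source.

**2. Does that difficulty affect this experiment?**

It does not. The test is to compare unlabeled product before and after incubation, and both leek tissues kept theirs. Substantial leakage or breakdown would have drained that pool. Both also took up phenylalanine, so the weak signal in the inner tissue is not a failure of delivery. Since they sat in separate dishes, neither could import product from the other. She can read the incubations directly, with no need to repeat them on whole leaves.

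**3. How should she analyze the data, and what can she conclude?**

First, she divides each labeled and unlabeled glycoside peak area by the internal standard area and the tissue mass. Second, she uses the starting samples to subtract any background at the labeled mass. Third, she calculates percent labeling as 100 × labeled / (labeled + unlabeled). Fourth, she compares labeled abundance and percent labeling between tissues, pairing samples from the same leaf and remembering that a large existing pool lowers the percentage. Finally, she reports the differences along with their variation among leaves.

She can conclude that the epidermis makes the glycoside from supplied phenylalanine, while the inner tissue makes little under these conditions.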